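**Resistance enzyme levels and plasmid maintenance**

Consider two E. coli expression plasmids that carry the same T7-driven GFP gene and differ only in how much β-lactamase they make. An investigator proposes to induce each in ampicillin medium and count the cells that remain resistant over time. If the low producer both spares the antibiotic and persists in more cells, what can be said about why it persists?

That design cannot identify the reason, because it never separates the marker change from the drug's action. In BL21(DE3) expressing superfolder GFP from pET15b in LB, a weaker marker extends ampicillin's life, but it delays plasmid loss just as well in medium that never contained ampicillin.

To learn whether another system behaves alike, induce both plasmids with and without the drug, and carry uninduced cultures alongside. Sample over time, for example six hours after induction and the next day, since late samples alone may miss the difference. Choose selective plates that kill the host yet recover all carriers, which means a lower dose for the weaker marker. Express retention as the ratio of selective to nonselective colonies, and find the low producer's margin over the original in each medium.

A margin that contracts without ampicillin shows a contribution from selection. An unchanged margin leaves the cause open, with the lower cost of making enzyme as one unproven candidate. In that event, describe the benefit as independent of selection in that culture, and report antibiotic stability on its own.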